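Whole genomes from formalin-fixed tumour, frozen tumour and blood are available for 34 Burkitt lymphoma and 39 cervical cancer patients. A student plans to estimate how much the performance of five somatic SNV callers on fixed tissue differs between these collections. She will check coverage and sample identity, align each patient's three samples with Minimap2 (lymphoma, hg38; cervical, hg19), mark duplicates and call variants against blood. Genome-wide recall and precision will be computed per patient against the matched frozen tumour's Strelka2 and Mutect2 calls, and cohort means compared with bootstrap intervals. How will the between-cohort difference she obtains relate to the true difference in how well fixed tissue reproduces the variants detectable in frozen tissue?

The first thing I would question is the reference build, since it is completely confounded with cohort. The builds differ in gaps, centromeres and duplicated sequence, so some reads and calls will change. However, each patient's fixed, frozen and blood reads share one reference, so an unmappable site usually drops out of both the test and truth sets. What remains is mainly the poorer mapping of short, damaged fragments in difficult regions. As a rough estimate, if builds affect 5% of calls and concordance there is 30 points worse, the score moves by 1.5 points. That matters only if the cohort gap is similarly tiny.

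Formalin also does more than preserve tissue. Together with hot paraffin processing and storage, it fragments DNA and promotes cytosine deamination, leaving fewer unique molecules after duplicate marking and adding false C>T calls. These effects can be large and differ between collections, but they are part of the performance she wants to measure.

Cutting separate pieces for fixation and freezing introduces differences in purity and subclones, so some real variants will be scored as errors. That limits attributing the gap to fixation chemistry, but her target is reproduction of the frozen calls, which includes this sampling.

Her estimate should therefore track the true between-cohort difference in direction and approximate size, within the uncertainty shown by bootstrapping patients. She can proceed, describing it as a difference between these collections as processed. Realigning a subset to a common build would be worthwhile only if a conclusion rested on a point or two.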